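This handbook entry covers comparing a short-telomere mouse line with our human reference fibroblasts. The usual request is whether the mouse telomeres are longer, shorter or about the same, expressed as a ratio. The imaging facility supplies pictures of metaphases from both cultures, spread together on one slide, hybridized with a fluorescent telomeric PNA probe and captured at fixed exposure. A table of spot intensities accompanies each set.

Most people would first divide the mean mouse intensity by the mean human intensity, and that is correct here. Comparisons between these species need an offset when lengths come from restriction fragments, because mouse HinfI fragments carry roughly 10 kb of subtelomeric DNA. These data measure probe bound to repeats on chromosomes, so neighboring nontelomeric DNA adds nothing.

1. Assign each metaphase to a species by centromere position. Mouse centromeres lie at chromosome ends, which makes the spreads easy to distinguish.

2. Confirm that the spots are unsaturated, because clipping understates the longest telomeres.

3. Subtract local background and include only terminal spots, so that haze and interstitial repeats do not count as telomere.

4. Average within each metaphase and then within each species, because spots in one spread share hybridization conditions.

5. Divide the mouse mean by the human mean from the same slide, since staining varies between slides. Report that ratio with its uncertainty, without any subtelomeric correction.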